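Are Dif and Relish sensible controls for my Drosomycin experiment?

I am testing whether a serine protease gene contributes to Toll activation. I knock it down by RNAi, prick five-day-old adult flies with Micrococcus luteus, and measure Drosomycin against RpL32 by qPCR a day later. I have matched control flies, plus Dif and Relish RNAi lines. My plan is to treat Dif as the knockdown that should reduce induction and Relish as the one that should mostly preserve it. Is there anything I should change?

Keep both controls and run the experiment as you describe it. Relish becomes a poor negative control in Spätzle-stimulated S2 cells, where the Drosomycin reporter can require Relish and Dorsal even though upstream Imd components are dispensable. Evidence for that is mixed across labs, and anyone using those cells should check it beside MyD88 and Imd knockdowns. You are working in adults, where Dif is the main Toll effector, so that cell culture finding gives you no reason to redesign.

1. Cross the candidate, Dif, Relish and background control lines to the same driver. Match the offspring for age, sex and rearing temperature.
2. Split each genotype into pricked and unchallenged groups, with independent biological replicates, and collect them all at 24 hours.
3. Extract RNA and confirm that each knockdown has lowered its intended transcript. A negative control tells you little if its RNAi did not work.
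4. For every sample, calculate ΔCt = Ct(Drosomycin) − Ct(RpL32). Subtract the mean ΔCt of the challenged background controls to get ΔΔCt. Provided both primer pairs amplify with close to full efficiency, expression as a percentage of control is 100 × 2^(−ΔΔCt).
5. Confirm that the challenge induced Drosomycin, that Dif knockdown reduced the response, and that Relish knockdown left most of it. The unchallenged flies give you the baseline.
6. Compare your protease knockdown with those groups, doing the statistics on the ΔCt values. Measure further targets too, such as IM1 for Toll, since individual genes can respond differently to one knockdown.
7. Repeat any effect with a second, non-overlapping RNAi line.

If silencing the protease reproducibly lowers induction of the Toll targets and the controls behave, the ordinary conclusion holds: the gene contributes to the Toll response to this challenge.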